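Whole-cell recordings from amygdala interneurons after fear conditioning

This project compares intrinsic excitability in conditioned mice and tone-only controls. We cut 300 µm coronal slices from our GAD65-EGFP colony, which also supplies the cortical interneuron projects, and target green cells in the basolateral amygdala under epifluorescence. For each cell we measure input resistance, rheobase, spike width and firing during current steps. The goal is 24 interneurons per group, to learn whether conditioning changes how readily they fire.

Fill every recorded cell with biocytin, and count it as an interneuron only after anatomy and staining confirm it. Expect about a third of green cells in this nucleus to be principal neurons, even though the same mice label interneurons selectively in cortex. Pooling them drags the averages toward principal cell values, and unequal mixtures could imitate a conditioning effect.

1. Validate the colony before recording. Stain sections from several mice for CaMKII plus interneuron markers, with Slc17a7 and Gad1 in situ hybridization if available. Log p, the number of green cells with the excitatory marker over the number scored. Interneuron stains alone cannot expose the problem, since negative cells get mistaken for other subtypes.

2. Schedule at least 24/(1 − p) recordings per group. Start with 36 until p is available, and add a margin because some fills will fail.

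3. Withdraw the pipette slowly, fix the slice and classify the cell. Pyramidal-like dendrites crowded with spines, together with CaMKII staining, identify a principal neuron. Sparse spines and VGAT-positive boutons identify an interneuron. This step matters most, because knowing p does not tell you which recordings are which.

4. Do not decide identity at the rig. A big soma is grounds for suspicion, but CCK basket cells are also big and have fairly broad spikes, so rejecting cells by size or firing discards real interneurons.

5. Tabulate confirmed interneurons, principal neurons and unresolved cells separately. Run the conditioning comparison with and without the unresolved cells to show whether it depends on them.

6. Check your principal cell share against p. If you found hardly any, review the classifications and the way you chose targets, because either may be biased.

Our default of one third comes from sparse immunostaining evidence using one antibody. Replace it with the value from step 1, and validate afresh for any other reporter or brain area.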